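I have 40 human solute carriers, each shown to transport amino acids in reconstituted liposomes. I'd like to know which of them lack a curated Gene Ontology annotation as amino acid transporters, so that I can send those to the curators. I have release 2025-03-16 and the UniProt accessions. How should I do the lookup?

You will be relying on membership inherited from narrower terms, where a wrong link between terms can bring in outsiders despite sound annotations. Your release does this by putting glutamate-gated ion channels, GO:0004970, under amino acid transporters, although they conduct inorganic ions. Anyone using the whole class would need to prune that branch.

However, the extra members matter only if you count or examine them. You are asking about 40 proven carriers, and channels elsewhere in the list cannot change whether those appear.

Take GO:0015171 with all its is_a descendants, collect the curated human annotations, and match your accessions against them. Send the curators the carriers that are absent.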